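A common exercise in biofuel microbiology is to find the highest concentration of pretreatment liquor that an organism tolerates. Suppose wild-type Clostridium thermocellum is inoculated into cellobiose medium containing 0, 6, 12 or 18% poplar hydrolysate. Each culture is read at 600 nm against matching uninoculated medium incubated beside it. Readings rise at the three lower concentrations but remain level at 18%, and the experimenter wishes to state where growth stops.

Declaring 18% fully inhibitory could understate tolerance. Wild-type and tolerant C. thermocellum can both lighten poplar hydrolysate, even driving readings negative, while the uninoculated blank stays dark. A level trace may therefore conceal modest growth.

At each time point, including zero, read the culture against water, centrifuge it, and promptly read the supernatant under identical conditions:

Cell OD = whole-culture OD − supernatant OD.

An increase beyond replicate noise indicates growth. The extent of fading is poorly established, so confirm borderline results with washed-pellet protein. Without either measurement, report growth at 18% as unresolved.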